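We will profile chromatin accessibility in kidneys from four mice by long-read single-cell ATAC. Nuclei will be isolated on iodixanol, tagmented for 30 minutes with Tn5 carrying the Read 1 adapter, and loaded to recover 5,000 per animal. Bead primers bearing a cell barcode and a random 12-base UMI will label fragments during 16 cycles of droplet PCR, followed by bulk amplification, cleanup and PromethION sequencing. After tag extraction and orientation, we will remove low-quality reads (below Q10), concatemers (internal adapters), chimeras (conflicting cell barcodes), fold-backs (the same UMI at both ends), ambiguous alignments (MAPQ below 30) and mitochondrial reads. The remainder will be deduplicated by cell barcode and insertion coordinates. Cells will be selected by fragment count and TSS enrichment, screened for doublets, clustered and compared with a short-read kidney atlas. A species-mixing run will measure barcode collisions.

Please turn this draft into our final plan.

Most of this draft can stand, but the fold-back filter may conflict with the library chemistry. With only the Read 1 adapter on Tn5, every fragment has the same sequence at both ends, so the ends of each single strand are complementary and can pair. Once a strand has a bead barcode and UMI at its 5′ end, its unextended 3′ adapter can fold onto the 5′ adapter and act as a primer, copying that same UMI and barcode. The result is a valid fragment, with one ordinary genomic insert, carrying the same UMI at both ends.

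Your filter would discard it. Later priming by fresh bead primers can overwrite a UMI, so I cannot say how common these reads will be. However, self-pairing is easier for short fragments, so the loss could fall disproportionately on those from open chromatin, lowering fragment counts and TSS enrichment before cells are selected. The species-mixing run would not reveal this.

The other consequences of this chemistry look manageable. Repeated priming gives one fragment several UMIs, but you deduplicate by barcode and coordinates, so counts should not inflate. End pairing also suppresses amplification of the shortest inserts, which is tolerable in a long-read library compared with an atlas for cell identity. Both ends should receive the same cell barcode within a droplet, so conflicting barcodes remain a sensible sign of chimeras, and internal adapters still identify concatemers.

For the final plan, replace the fold-back definition with “reads whose genomic insert aligns to the same locus twice in opposite orientations,” and retain reads with matching UMIs when the insert aligns once, continuously. The bench protocol and the remaining analysis can proceed as written.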